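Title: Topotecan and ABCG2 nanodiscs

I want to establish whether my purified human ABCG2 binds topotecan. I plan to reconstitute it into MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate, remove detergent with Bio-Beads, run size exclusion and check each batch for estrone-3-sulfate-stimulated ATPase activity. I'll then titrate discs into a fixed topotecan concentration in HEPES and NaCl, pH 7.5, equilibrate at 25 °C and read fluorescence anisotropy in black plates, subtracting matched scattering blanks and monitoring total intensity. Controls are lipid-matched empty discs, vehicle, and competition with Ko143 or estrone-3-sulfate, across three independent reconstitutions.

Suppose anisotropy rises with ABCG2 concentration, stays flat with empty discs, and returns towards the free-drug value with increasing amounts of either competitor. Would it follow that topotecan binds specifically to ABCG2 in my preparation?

Once topotecan enters buffer at pH 7.5, its lactone ring starts to open. Over roughly tens of minutes to a few hours, it settles into a mixture in which the carboxylate probably dominates. I therefore ask whether the molecule being read is still the one in question. The opening is reversible and also happens under physiological conditions, so this mixture is what topotecan ordinarily means at this pH. It would complicate an affinity assigned to the lactone alone, but it would not create a protein-dependent signal that competitors reverse.

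Next, the drug meets lipid, cholesteryl hemisuccinate and scaffold protein. Sticking to any of these would slow its tumbling, but the empty discs offer much the same surfaces and give no rise. Residual detergent carried in with ABCG2 is also an unlikely explanation after Bio-Beads and size exclusion. Ko143 is hydrophobic enough to disturb a bilayer, yet getting the same reversal with the chemically different, anionic estrone-3-sulfate points towards displacement from the protein.

Could the optics mislead me? Larger particles scatter more polarized light, and quenching can raise anisotropy by shortening the fluorescence lifetime. Matched blanks address the first, while total intensity should reveal the second, along with any appreciable competitor fluorescence. Viscosity would not fall on adding competitor, so it cannot explain the pattern either.

Meanwhile, the transporter sits at a mild temperature without ATP, so it should remain largely inward-facing, with its drug cavity accessible. A nanodisc has no interior compartment in which to trap drug, and stimulated ATPase activity shows that each batch contains responsive protein.

I would go ahead as planned and, given those results, conclude with good confidence that topotecan binds specifically to ABCG2 in this preparation. The risk of an artefact reproducing the whole pattern seems low, and the claim does not depend on knowing which ring form binds or whether the competitors occupy exactly the same site.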